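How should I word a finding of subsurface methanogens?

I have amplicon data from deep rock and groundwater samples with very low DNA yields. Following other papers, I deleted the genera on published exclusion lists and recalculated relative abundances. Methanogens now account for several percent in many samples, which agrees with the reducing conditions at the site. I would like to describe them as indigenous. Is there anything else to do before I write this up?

Yes, you need sequenced controls capable of detecting archaea. Methanogens are among the organisms that show up in extraction blanks, but the work behind those lists concentrated on bacteria. A contaminating methanogen would therefore survive your filter and suit your chemistry just as a resident would.

Start by gathering field blanks, drilling or service water, extraction blanks, and no-template controls from your own project, since contaminants differ between projects. **Run them with every primer set used on the samples, and sequence them even without visible product.** This matters most, because a blank checked only for bacteria tells you nothing about methanogens.

Next, return to the unfiltered reads. Deleting a fraction f inflates what remains by 1/(1 − f), so losing half doubles every share. For each methanogen variant, resolved to the single nucleotide, tabulate its counts and how many samples and controls contain it. Presence in laboratory blanks points toward processing, whereas presence only in field controls points toward collection.

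Examine overlaps before removing anything. A variant abundant in an adjacent well or another library on the run may have reached the blank through aerosols or barcode errors. Look over the deleted genera too, since reads under roughly 97% identity to references could be misnamed residents.

Then cross-check with a tool such as SourceTracker, treating controls as sources. Its "unknown" category may still hide contaminants you never sampled, so back up important taxa with fresh extractions, genomes, or cultures.

Finally, use "probable residents" for recurring variants absent from suitable controls and "possible contaminants" for those comparably represented in them. If you have no controls, sequence leftover reagents from the same lots as a partial remedy, and write: "Methanogens represented X% of filtered reads. They are compatible with site conditions, but contamination could not be ruled out, leaving their origin unresolved."

Your detection may well be real. How often methanogens enter blanks, and from where, is not established.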